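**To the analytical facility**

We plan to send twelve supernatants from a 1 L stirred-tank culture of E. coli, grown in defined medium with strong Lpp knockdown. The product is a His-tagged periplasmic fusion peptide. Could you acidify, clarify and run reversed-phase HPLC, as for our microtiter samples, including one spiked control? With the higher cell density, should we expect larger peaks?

**Reply**

Your request applies an extraction to a new kind of sample, with a control that is already in solution. Material behind a resistant membrane can escape a treatment that handles free material perfectly. In sputum RNA preparations, for instance, bacterial DNA evades a removal column, probably because the bacteria were never broken open.

Your cells will shed outer membrane vesicles, and these probably keep peptide enclosed during acid treatment. You could see tiny peaks beside an excellent spike and wrongly blame the fermentation.

Strongly depleted tank cultures can give almost no HPLC signal while holding a few tenths of a gram per liter, even when the plate assay works. Please send supernatant without acidifying, filtering or ultracentrifuging it, along with purified peptide and a pre-induction sample. We'll heat it in SDS buffer and quantify dilutions against your standard on a Tricine gel. We'll also run HPLC on early, middle and late samples, but will rely on it only if it matches the gel throughout.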